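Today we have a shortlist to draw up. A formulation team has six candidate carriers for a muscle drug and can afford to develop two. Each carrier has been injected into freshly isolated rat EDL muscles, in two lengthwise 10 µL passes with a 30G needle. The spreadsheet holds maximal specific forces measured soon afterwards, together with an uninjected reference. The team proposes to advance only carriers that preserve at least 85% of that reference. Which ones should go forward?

Each number in that spreadsheet comes from a muscle that was first pierced twice, then left holding a solution, then stimulated. The piercing alone removes roughly 30% of maximal force. You would guess a few percent from the needle's diameter, but a long track may cut across many slanting fibers. That explanation remains untested.

So even plain saline, which adds no detectable injury at this volume, would probably fail the team's rule. A tolerated carrier might sit at only 60–65% of the reference.

Here is what you do. Run untreated, needle-only and saline muscles alongside the carriers, with matched timing and identical passes. Stimulate at 100–200 Hz, because twitches can hide the injury. Confirm that untreated force is normal and that saline is close to needle-only. Then score each candidate as carrier force divided by saline force, and shortlist on that ratio and its uncertainty.

Until those controls exist, you can pencil in saline at 0.7 times the reference. That figure has too little behind it to justify discarding a candidate.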